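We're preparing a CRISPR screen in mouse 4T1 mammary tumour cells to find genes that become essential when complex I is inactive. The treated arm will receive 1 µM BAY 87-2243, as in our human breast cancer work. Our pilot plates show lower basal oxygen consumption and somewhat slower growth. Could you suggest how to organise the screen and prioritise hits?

Establish that the treated arm really lacks complex I activity before committing the library. Your pilot is compatible with partial inhibition, which would select for a different set of genes. A mouse line can require tens of micromolar of this drug, although too few lines have been characterised to predict 4T1.

First, titrate through at least 20 µM in a respirometer. Read baseline, then add drug, oligomycin, previously optimised FCCP, and rotenone/antimycin A. Deduct the rotenone/antimycin signal from every FCCP reading. Your screening concentration is the lowest with a treated-to-vehicle ratio close to zero. Check that it dissolves: 20 µM at 0.1% DMSO takes a 20 mM stock.

Second, test it on parental and NDUFS3-null 4T1 cells for 72 hours with pyruvate and uridine. A high concentration is acceptable if null cells grow as they do in vehicle. Otherwise, validate an alternative such as EVP 4593, starting around 100–200 nM.

Finally, run replicated drug and vehicle arms, maintaining library coverage. Prioritise genes whose depletion appears with several guides and repeats with a second validated inhibitor.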